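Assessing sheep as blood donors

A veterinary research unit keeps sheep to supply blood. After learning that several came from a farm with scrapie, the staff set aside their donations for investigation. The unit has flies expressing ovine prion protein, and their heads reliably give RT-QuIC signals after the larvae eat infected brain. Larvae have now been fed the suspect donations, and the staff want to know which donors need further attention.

Clearing donors because the fly heads test negative could pass infected sheep. Unlike brain, infected blood can disable and kill PrP flies without producing detectable seeding. Instead, measure climbing repeatedly, fit each vial's slope against age, and record deaths. Include matched uninfected and known infected blood. A donation is presumptively positive when it accelerates decline significantly relative to uninfected blood in PrP flies, but not in non-PrP flies sharing their driver. Shorter survival adds support, whatever fly RT-QuIC shows. Evidence remains limited, so confirm positives independently, and report negatives only as not detected.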